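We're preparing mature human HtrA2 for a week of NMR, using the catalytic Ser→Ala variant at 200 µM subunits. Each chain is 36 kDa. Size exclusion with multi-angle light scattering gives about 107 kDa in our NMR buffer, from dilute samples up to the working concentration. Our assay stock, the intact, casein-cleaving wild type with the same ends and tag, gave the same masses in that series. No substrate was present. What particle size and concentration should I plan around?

The standard approach is to size the inactive variant and let it represent the enzyme, and its weakness is that the serine substitution can change how an HtrA assembles. That matters when the mutant is the only form measured, even if it has been stripped of ligands. Your assay stock, however, is intact, active wild type and has the same mass under the same conditions. The mutation has not changed your subunit count, so go ahead with the variant.

First, divide the measured mass by the chain mass. Here 107 divided by 36 is about three, so report a resting trimer, which is ordinary for human HtrA2. Light scattering does not rely on elution position, so no allowance for shape is needed.

Next, divide the subunit concentration by three, which gives about 67 µM trimer. Use the 200 µM figure when calculating ligand equivalents per chain.

Finally, choose experiments suited to a particle of roughly 110 kDa, such as methyl-TROSY on deuterated protein. There is no reason to refold or reclone before booking the spectrometer.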